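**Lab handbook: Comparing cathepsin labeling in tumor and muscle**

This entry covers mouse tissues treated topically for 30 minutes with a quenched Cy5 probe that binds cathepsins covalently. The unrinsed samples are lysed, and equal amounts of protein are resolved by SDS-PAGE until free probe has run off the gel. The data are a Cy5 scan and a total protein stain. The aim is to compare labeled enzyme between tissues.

Ordinary single-channel band measurement is appropriate. Intact probe needs its own spectral reference when it shares pixels with activated probe, as it does during imaging of unwashed tissue, where its residual glow can pass for activation. Here electrophoresis has removed it, so the probe signal in the bands comes from molecules that have reacted.

1. Check that the scan has no saturated bands and that all lanes were acquired with the same settings, because intensities must be proportional to the amount of label.
2. Draw matching boxes around the cathepsin bands in every lane, so that box size does not bias the comparison.
3. Subtract a nearby background from each box, since the gel and scanner contribute some signal.
4. Divide by the lane's total protein signal to correct for uneven loading.
5. Examine lanes from untreated and inhibitor-pretreated tissue. The first reveals naturally fluorescent bands, and the second shows which labeling depends on enzyme activity.
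6. Report the tumor-to-muscle ratio for each mouse, because the animal is the independent replicate.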